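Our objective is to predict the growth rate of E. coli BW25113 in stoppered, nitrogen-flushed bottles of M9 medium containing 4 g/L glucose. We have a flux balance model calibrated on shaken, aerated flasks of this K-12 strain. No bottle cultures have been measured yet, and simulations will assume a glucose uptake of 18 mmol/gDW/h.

Simply closing oxygen uptake is customary, but it retains aerobic ATP maintenance and could underpredict growth by a third to a half. That fitted residual totals about 70 mmol/gDW/h in fast aerobic growth, against a nearly growth-independent 20 in fermentation.

We will therefore close oxygen, replace growth-associated maintenance with a value near zero, set non-growth-associated maintenance near 20, and vary both to show sensitivity. Building-block ATP will remain. Since reports from other groups are mixed, we will check predictions against growth and product secretion once the bottles are running.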